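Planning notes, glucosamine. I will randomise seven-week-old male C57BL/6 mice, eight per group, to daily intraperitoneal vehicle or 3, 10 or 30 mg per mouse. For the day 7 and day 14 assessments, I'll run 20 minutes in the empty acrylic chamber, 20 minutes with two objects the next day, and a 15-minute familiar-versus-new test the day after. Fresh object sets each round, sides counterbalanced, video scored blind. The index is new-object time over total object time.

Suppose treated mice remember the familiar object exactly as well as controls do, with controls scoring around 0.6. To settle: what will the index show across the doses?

For a mouse of roughly 23 g, I make these doses about 130, 430 and 1,300 mg/kg. The highest, as the hydrochloride, adds roughly 0.3 milliosmoles to 14 mL of body water, or about 20 mOsm/L before any clearance. That could cause brief discomfort or sluggishness, but clearance takes hours against a 24-hour dosing interval, so I expect little accumulation.

Could altered activity shift the index anyway? A control spending 36 seconds on the new object and 24 on the familiar one scores 0.6. A mouse exploring half as much, at 18 and 12 seconds, also scores 0.6. To create a bias, treatment would have to change novelty preference itself or nearly abolish exploration. Fifteen minutes should allow ample contact even for a somewhat sluggish mouse, and poorer learning is excluded by the premise. Novelty fades during a long test, but that should dilute preference similarly in all groups.

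I expect an index near 0.6 at every dose on both days, with ordinary scatter and no dose trend. I would give each day's injection after the behavioural session and report total exploration alongside the index.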